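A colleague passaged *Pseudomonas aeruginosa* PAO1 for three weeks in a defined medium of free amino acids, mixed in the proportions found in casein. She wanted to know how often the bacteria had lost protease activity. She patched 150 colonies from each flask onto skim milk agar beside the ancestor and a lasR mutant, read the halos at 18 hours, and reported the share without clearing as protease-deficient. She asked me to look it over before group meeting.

Her scoring is sound. Halos mislead when they are used to count cooperators in populations living on intact protein. There, rpoS mutants clear milk normally while exploiting their neighbors' secreted aminopeptidase, and one finds them by their failure to grow with N-acetyl-L-glutamate as the sole nitrogen source. Her medium supplied free amino acids, so nothing needed digesting outside the cell, and an rpoS mutant would have had no such service to exploit. Milk plates measure the trait she asked about, and she can present the frequencies as they stand.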